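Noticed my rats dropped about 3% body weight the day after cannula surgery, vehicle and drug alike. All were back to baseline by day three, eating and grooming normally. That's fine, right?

Yes, that's fine. A 3% dip the day after cannula surgery is a normal response to anesthesia and a short spell of eating and drinking less. Seeing it equally in both groups points to the surgery rather than the drug, and a return to baseline by day three with normal eating and grooming is a good recovery.

Carry on with the weighing and incision checks in your protocol, and start testing after the planned recovery period, commonly about a week. You would only need to call the vet for renewed weight loss, hunching or lethargy, or swelling or discharge around the headcap.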